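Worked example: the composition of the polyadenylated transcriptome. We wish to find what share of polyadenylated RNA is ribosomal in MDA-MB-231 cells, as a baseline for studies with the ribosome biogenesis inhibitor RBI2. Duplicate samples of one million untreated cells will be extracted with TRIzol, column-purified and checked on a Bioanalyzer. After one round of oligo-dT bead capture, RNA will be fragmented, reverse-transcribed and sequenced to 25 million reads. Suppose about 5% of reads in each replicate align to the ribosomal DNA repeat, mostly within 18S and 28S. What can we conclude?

We can conclude that about 5% of the library is ribosomal, but not that 5% of polyadenylated RNA is. Carryover of untailed rRNA could explain the entire signal.

Roughly 85% of total RNA is ribosomal and about 3% is messenger RNA. Starting from 100 units and recovering all 3 units of mRNA, we need only about 0.16 units of rRNA to supply 5% of the reads. That is roughly 0.2% of the starting rRNA, so even 99.8% removal would give this result. One round of oligo-dT capture can easily leave that much, and reads concentrated in 18S and 28S fit carryover of the mature species. Duplicates would share the same background, and a good Bioanalyzer trace does not exclude it.

Polyadenylated rRNA does exist, so its share needs a tail-specific measurement. We should use 3′-end adapter ligation and sequencing to identify non-templated A tails joined to rRNA, with untailed and tailed spike-ins to measure recovery. Otherwise, a change after RBI2 treatment could simply reflect altered carryover.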